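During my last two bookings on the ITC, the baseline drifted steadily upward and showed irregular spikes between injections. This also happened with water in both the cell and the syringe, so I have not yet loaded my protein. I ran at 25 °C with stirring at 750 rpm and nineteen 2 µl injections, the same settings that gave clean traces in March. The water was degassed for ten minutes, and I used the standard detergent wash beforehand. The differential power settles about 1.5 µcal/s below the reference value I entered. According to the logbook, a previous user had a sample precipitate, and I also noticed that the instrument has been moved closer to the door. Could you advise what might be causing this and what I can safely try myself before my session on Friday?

The likeliest cause is precipitate left in the sample cell, which traps bubbles and would explain both the spikes and the low differential power. A standard wash often won't remove it. With the instrument manager's agreement, and after checking the manual, fill the cell with 20% Contrad 70 or 14% Decon 90 and hold it at 60 °C for 30–60 minutes with the pipette out. Let it cool, then rinse thoroughly. Clean the syringe too, and replace the reference water with fresh degassed water, filling both cells slowly to avoid bubbles.

Next, consider a syringe needle bent during the move or cleaning. Record a water baseline with stirring on and then off. If the noise disappears without stirring, check that the syringe is straight and properly seated, and fit a spare if necessary rather than straightening it.

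Draughts are the third candidate, more for the drift than the offset. See whether disturbances coincide with the door opening, shield the instrument, and check that it is level.

Repeat your water titration by Thursday. You want a flat baseline within about 1 µcal/s of the reference setting, with small, uniform peaks. If it improves only partly, repeat the soak. If nothing changes, save your protein and send the March and current traces to the service engineer, and don't try scraping the cell.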